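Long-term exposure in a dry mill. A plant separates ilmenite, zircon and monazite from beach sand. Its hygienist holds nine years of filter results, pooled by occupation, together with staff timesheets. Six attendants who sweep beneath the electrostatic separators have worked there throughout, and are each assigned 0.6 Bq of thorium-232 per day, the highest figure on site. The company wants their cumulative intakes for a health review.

Check these attendants by bioassay before summing. Pooled filters can understate individual intake severalfold, so also verify coarse-dust collection, differences between colleagues and breathing rates.

Measure thorium in repeated 24-hour urine collections by ICP-MS, and subtract dietary background from unexposed controls. Divide by the ICRP Type S prediction for nine years at 1 Bq/day and the measured particle size. At roughly 0.2 mBq/day per Bq/day, the records predict about 0.12 mBq/day, well above instrument detection limits. Investigate any persistent excess, add lung counting where feasible, and reassess individually.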